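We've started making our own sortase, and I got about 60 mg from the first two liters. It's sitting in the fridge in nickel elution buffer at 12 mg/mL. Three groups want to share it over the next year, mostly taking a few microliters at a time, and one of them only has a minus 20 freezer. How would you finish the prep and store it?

I'd remove the imidazole now and make two stocks: small frozen aliquots for minus 80, and a 50% glycerol stock for minus 20. Sortase is robust, and the glycerol stock stays liquid, which suits people taking a few microliters.

1. Spin out any precipitate and run a gel. If it's about 90% pure, skip further purification. Otherwise, add size exclusion.
2. Dialyze cold against two 1 L changes of 50 mM Tris pH 7.5, 150 mM NaCl and 10% glycerol, optionally with 0.5 mM TCEP to protect the catalytic cysteine. Avoid phosphate, which precipitates the calcium in reactions.
3. Remeasure the concentration at 280 nm against the dialysis buffer.
4. Bring a third to 50% glycerol by adding 0.8 volumes of pure glycerol, most easily by weight (1.26 g/mL). Store 100 µL portions at minus 20, in a freezer without automatic defrost.
5. Snap-freeze the rest for minus 80, as 20 µL working aliquots plus some 0.5 mL reserves, to save filling hundreds of tubes.

Label everything with the variant, molar concentration and calcium requirement. Before sharing it, run a short ligation time course on a substrate you can keep frozen. Repeat that at six months, and replace the minus 20 stock from the reserves if it has slowed.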